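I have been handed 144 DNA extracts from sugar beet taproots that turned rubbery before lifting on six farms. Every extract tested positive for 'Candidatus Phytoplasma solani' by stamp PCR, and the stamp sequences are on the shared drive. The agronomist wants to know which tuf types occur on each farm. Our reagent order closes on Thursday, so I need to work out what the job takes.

My main concern is getting a product from every root. The usual nested tuf PCR can miss nearly half of infected beet taproots, whereas a second primer system should recover most of those. HpaII alone would also leave tuf-d counted as tuf-b. Thursday's order therefore needs both primer systems, HpaII and TaiI.

1. I will run Tuf1f/Tuf1r followed by fTufAy/rTufAy. My starting conditions will be 20 ng DNA and 0.4 µM of each primer in 25 µL, with 1 µL of a 1:30 dilution carried into round two.
2. I will look for about 940 bp on 1% agarose.
3. For every faint or empty lane, I will change primers before trying repeats or new extractions. The original extract goes into fusAF1/tufBR1, followed by a semi-nested round with fusAF2/tufBR1. A gradient on a known positive will give me annealing temperatures.
4. Each product gets two separate digests, HpaII at 37°C and TaiI at 65°C, resolved on 8% polyacrylamide. Amplicon lengths differ between systems, so I need tuf-a, tuf-b and tuf-d references made with each.
5. Splitting tuf-b1 from tuf-b2 takes sequencing. Any tuf-b with a stamp sequence in the nettle-associated tuf-a cluster goes first, as a likely tuf-b2.
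6. I will also sequence each multilocus genotype and a few random roots per farm, trimming longer reads to the fTufAy/rTufAy region before alignment. A tuf-d paired with any stamp genotype except STOL gets rechecked.

The report will state how many roots each system typed. Roots that fail both stay in as partial genotypes, since they may hold stamp variants found nowhere else in the set.

The evidence for this recovery is geographically narrow, and the cause of the failures is unknown. My own counts before and after switching will show how well it works here.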